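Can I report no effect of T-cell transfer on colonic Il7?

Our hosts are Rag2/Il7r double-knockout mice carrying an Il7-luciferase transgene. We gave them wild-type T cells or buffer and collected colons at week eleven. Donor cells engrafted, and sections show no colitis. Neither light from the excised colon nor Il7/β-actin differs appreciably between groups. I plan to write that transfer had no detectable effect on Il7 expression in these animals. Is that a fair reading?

Yes, that reading is fair, and the ordinary analysis will do.

These assays need reconciling when transfer changes the number of cells making IL-7. That happens in Rag-deficient mice with an intact IL-7 receptor, where surplus cytokine expands the colonic epithelium and apparently represses Il7 as well. Donor T cells consume the surplus, the epithelium shrinks, and the organ dims. Meanwhile Il7/β-actin can rise, because normalization largely cancels the cell loss while the repression eases.

Your hosts lack Il7r. The donor cells can still consume IL-7, but the host tissue cannot sense it, so there is no IL-7-driven overgrowth to reverse and no receptor-dependent repression to relieve. Two flat readouts are what you should expect. Proceed as follows.

1. Subtract background from each colon's total photon flux, using matched regions and the same interval after luciferin.
2. Confirm that β-actin Ct is stable at equal RNA input and that both primer pairs amplify with close to 100% efficiency.
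3. Calculate ΔCt for each mouse as Il7 Ct minus β-actin Ct. Subtract the mean control ΔCt to obtain ΔΔCt, and express the fold change as 2^(−ΔΔCt).
4. Compare the groups on log flux and on ΔCt, treating each mouse as one replicate.
5. Report both fold changes with confidence intervals, alongside your engraftment data. The intervals tell readers how large an effect you could have missed.

You do not need to correct the light for producer number. Keep the genotype in your concluding sentence, and limit the claim to expression, since neither assay measures available IL-7 protein.

Findings in receptor-competent hosts are mixed across labs. If you extend the work to those mice, check the pattern yourself by collecting epithelial counts, light and RNA at one time point.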